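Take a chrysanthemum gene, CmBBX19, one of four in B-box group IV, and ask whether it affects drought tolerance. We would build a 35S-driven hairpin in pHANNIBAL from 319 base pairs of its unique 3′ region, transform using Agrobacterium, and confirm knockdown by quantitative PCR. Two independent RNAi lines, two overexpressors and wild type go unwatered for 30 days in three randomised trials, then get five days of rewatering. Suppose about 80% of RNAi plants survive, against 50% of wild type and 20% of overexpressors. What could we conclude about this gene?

We could conclude that CmBBX19 is a negative regulator of drought tolerance under these conditions. Survival rises when we lower its expression and falls when we raise it, by about 30 percentage points each way. Independent lines make insertion effects unlikely, and randomised repeats guard against uneven drying. Could the hairpin also be silencing the other three group IV genes? That would generally require nearly identical stretches of about 21 nucleotides, and we chose the unique 3′ region, away from the conserved B-boxes. Moreover, the overexpressors carry no hairpin and show the opposite phenotype, which off-target silencing cannot explain. We can therefore attribute the effect to CmBBX19 with good confidence.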